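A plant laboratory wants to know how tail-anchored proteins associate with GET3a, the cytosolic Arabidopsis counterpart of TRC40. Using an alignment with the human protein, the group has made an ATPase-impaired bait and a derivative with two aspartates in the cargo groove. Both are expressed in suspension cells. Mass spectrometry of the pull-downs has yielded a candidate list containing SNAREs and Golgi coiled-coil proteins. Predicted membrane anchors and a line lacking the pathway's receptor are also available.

Most people would first cross off everything recovered with the aspartate bait. That assumes the groove is dead, although in human TRC40 these substitutions can shift its selectivity and leave real clients bound.

**Question 1. How should the group predict which candidates will persist?**

They should inspect the anchors for a central histidine, the feature shared by human golgins that stay with L190D/I193D. The negative patch may accommodate it. Whether lysine or arginine in an anchor behaves similarly is untested. Separately, they should average the Kyte–Doolittle values across each anchor, taking roughly 2.05 or more as a loose sign of trappability. Normal localization in the receptor mutant is no guide, because a protein with backup routes can still bind through the groove.

**Question 2. Which experiment makes persistence interpretable?**

They need the trap with lysines in place of the two aspartates. They should express it alongside empty vector, wild type and both existing baits, then immunoprecipitate from ultracentrifuged cytosol with no detergent or crosslinker. Each candidate's signal is divided by bait signal and compared with the original trap. Blots should confirm both enrichment and depletion, as proteomic differences can be modest.

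A candidate released by aspartates fits ordinary groove binding. One retained by aspartates but released by lysines probably binds the groove in a charge-sensitive way. Only retention or gain with both gives grounds to propose another mode, such as chaperoning.

**Question 3. What remains to be checked?**

Immunofluorescence should show whether trapped candidates become diffuse, and digitonin washout, adapted to protoplasts, should test whether they are cytosolic. Depleting GET3a and its receptor together then addresses dependence. Unchanged levels of a trapped protein suggest backup routes, whereas reduced levels without trapping may mean indirect effects or little precursor.

Finally, the group should mutate any flagged histidine. The charge hypothesis comes from a few related human golgins and may fail in plants, and co-purification by itself does not demonstrate a targeting intermediate.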